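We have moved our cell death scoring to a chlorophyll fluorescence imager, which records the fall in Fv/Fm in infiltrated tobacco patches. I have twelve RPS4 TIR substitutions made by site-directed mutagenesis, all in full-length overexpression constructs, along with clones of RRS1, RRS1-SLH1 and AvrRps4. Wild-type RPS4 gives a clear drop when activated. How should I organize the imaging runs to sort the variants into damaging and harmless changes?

Add a second set of constructs before you book the imager. The overexpressed pair can produce full cell death with a defective TIR domain, and a camera cannot detect a difference that the tissue does not show. The domain expressed by itself can expose such defects.

1. Introduce all twelve changes into RPS4 residues 1–250 with a C-terminal GFP tag. The wild-type version of this fragment kills tobacco cells unaided.

2. Infiltrate each fragment alone into Nicotiana tabacum. Give every leaf a wild-type fragment patch and a GFP-only patch, repeat on separate plants, and image at about three days after dark adaptation.

3. Run each full-length variant with RRS1-SLH1, and separately with RRS1 plus AvrRps4, beside wild-type RPS4. Leave wild-type RRS1 out of the SLH1 mixture because it suppresses autoactivity. Agreement between these two triggers does not replace step 2, since both can miss the same defect.

4. Harvest parallel patches before collapse and immunoblot both the fragments and the full-length proteins. A patch that stays healthy because little protein accumulated does not establish a signaling defect.

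5. Classify a variant as impaired when it accumulates normally and reproducibly lowers Fv/Fm less than wild type does in either format. Failure in both is the firmest result. Failure of the fragment alone still counts, and should be reported as a TIR defect undetected by the full-length assay. Only variants active in both are candidates for harmless changes.

6. Follow up the conflicting and apparently harmless variants genetically. Since yours were made in vitro, you could introduce them under the native promoter into slh1 plants lacking functional RPS4 and see whether stunting returns.

It is not well established whether the fragment also flags changes that a plant tolerates. Include a known neutral substitution, if you have one, to check this.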